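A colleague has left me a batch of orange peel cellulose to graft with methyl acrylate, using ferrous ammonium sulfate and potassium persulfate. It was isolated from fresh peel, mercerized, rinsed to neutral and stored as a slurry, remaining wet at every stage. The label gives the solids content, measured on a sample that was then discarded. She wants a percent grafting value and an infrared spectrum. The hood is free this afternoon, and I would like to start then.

I can go ahead today. The reason to spend a day soaking cellulose is to reverse the effect of drying, which probably closes its pores and can all but prevent grafting. This batch has been wet ever since it was peel, so there is no drying to reverse.

Using the solids content, I will take well-mixed slurry equivalent to 0.5 g of dry fiber and bring the total water to 100 mL. The flask gets a condenser and can stay under air. Equimolar iron salt and persulfate go in at 40 °C, initially at a few millimolar. After 10–15 minutes, I will slowly add distilled monomer to 0.24 mol/L and heat at 55–65 °C for two hours.

The workup is the normal water wash, 72-hour acetone Soxhlet extraction and drying, with a repeat extraction to confirm constant mass. Her value will be 100 times the mass gained divided by the calculated starting dry mass. I will send the spectrum alongside one of the ungrafted cellulose so that she can judge the growth near 1735 cm⁻¹.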